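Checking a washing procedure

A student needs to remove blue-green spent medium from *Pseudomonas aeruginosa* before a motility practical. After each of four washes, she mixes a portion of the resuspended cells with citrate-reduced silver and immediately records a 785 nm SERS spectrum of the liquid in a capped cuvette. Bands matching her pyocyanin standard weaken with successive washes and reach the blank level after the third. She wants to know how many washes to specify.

Most people would choose the first wash at which the pigment bands become indistinguishable from the blank, and that is appropriate here.

A different reading is needed when washed bacteria are dried with silver. Drying appears to release cell contents, so pyocyanin may dominate despite thorough washing, particularly in late exponential harvests. These cells, however, are measured at once in liquid, in a capped cuvette. There is no drying step, and mixing with colloid alone is not expected to cause detectable release. The falling signal can be read as the removal of dissolved pigment.

The student should keep cell density, colloid volume and acquisition settings constant, and plot the area of a clear pyocyanin band against wash number. She should add a little standard to the final sample to confirm that the colloid still responds, and repeat the series with a fresh culture. If the third and fourth washes again match the blank, she can specify three washes and report residual pigment as below the detection limit. A growth-phase series to investigate drying would add nothing to this decision.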